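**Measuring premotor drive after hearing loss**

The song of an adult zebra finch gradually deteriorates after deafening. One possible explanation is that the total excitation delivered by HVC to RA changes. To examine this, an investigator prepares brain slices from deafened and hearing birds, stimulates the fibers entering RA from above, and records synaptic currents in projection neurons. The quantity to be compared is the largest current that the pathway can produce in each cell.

The customary preparation is a straight parasagittal slice, which can cut away part of the very input being measured. It looks suitable because the two nuclei are about equally lateral, but the axons between them are not confined to that plane. Stronger shocks cannot recruit a fiber severed between electrode and cell.

An oblique cut can retain more of the pathway. Separate the hemispheres and attach each, dorsal side down, to a platform inclined at about 26°. Section at 300 µm and select the slice with the largest RA profile and the most entering fibers. Stimulate roughly 1 mm dorsal to RA while recording at −70 mV with fast inhibition blocked. A response is maximal when three times the stimulus leaves it unchanged.

Because the benefit is not well quantified, validate the plane in hearing birds by tilting only one hemisphere. Better preservation appears as greater maximal current with comparable single-fiber currents. If none appears, verify the slope's direction and explore nearby angles. Cut both experimental groups identically, or slicing damage may be mistaken for an effect of deafening.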